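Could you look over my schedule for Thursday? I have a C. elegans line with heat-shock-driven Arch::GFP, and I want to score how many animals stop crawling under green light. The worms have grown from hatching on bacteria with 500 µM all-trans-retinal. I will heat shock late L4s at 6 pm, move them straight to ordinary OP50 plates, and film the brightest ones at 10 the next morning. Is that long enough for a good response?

Preloading worms with retinal is the natural approach, but here expect essentially no paralysis. Judging from behavior, free retinal runs short within about 6 hours of withdrawal, while induced Arch needs about 12 hours to become fully effective. The protein arrives too late to load, although it glows normally. Keep your worms on retinal plates, in the dark, from heat shock until filming. If you need ordinary plates, transfer at 24 hours, since loaded Arch keeps working for at least another day. To rescue unfed worms, supply retinal at 24 hours and wait 3 hours.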